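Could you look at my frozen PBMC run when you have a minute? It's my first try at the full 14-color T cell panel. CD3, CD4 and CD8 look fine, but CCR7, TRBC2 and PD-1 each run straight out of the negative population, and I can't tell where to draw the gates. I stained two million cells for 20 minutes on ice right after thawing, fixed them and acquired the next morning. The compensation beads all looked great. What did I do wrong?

From your description, my best bet is that staining cold, straight after thawing, left those three markers too dim, though I'd need the plots to confirm it. CCR7 stains better warm, and some TRBC2 clones, such as SAM.2, can separate poorly and undercount. PD-1 is normally a continuum, so that one may be fine.

Next time, rest the cells in complete medium at 37°C for 1–2 hours. Stain CCR7 for 15 minutes at 37°C, then add the rest for 20–30 minutes at room temperature. Include a fixable viability dye, titrate all three antibodies, and add TRBC2 before CD3, since they can interfere.

The next suspect is spillover spreading, which good bead compensation doesn't remove. Compare each marker stained alone with the full panel and its fluorescence-minus-one (FMO) control. If it separates alone but the FMO negative is broad, move it to a brighter, cleaner channel. Fixation may contribute too, so run half fresh and half fixed, washing the fixative out after 15–20 minutes. TRBC2 staining varies between labs, so check yours alongside TRBC1 on healthy cells, and try another clone if more than a few percent of αβ T cells stain for neither.

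For the existing files, plot CCR7 against CD45RA, if included, and use naive cells as your CCR7-positive, PD-1-negative reference. Plot TRBC2 against TRBC1 or CD3, where two populations may emerge. If they don't, leave that marker unreported and repeat on spare cells.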